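An immunologist would naturally assume that T cells able to kill a tumour will multiply when they meet it. But some kill without measurably dividing, possibly because the tumour withholds a further stimulus. Screen on division alone and you throw them away. Any test can mislead like this if it asks for more than the activity you care about.

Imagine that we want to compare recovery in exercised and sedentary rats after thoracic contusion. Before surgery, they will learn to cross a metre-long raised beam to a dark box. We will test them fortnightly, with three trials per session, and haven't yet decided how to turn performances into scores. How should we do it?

Notice that crossing demands more than the ability to cross, so some able animals may register as failures. Walking is our killing, and choosing to set off is our division. On the rotating rod, limited evidence says a third to a half of trained, injured rats may not try. For the beam, I only suspect it, but minimum scores for refusers would add variance and dilute any exercise benefit.

So record the attempt separately from the performance. Define it in advance, perhaps as reaching and pulling forward with the spared forelimbs, and film a pilot to see how often rats refuse and whether blinded raters agree. Give failed attempts zero distance. After two unproductive retries, code non-attempts as refusals and leave distance blank. Decide now to analyse attempted trials, then repeat with refusals as zeros, and report both.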